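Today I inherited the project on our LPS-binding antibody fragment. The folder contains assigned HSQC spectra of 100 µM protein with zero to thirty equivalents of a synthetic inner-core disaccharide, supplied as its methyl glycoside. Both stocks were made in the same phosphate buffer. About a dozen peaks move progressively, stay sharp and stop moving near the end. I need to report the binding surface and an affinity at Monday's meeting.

My first question is whether those equivalents were really available to the antibody. With intact rough LPS I would doubt it, because the lipid makes it so poorly soluble that binding can go unseen. That is when I would reach for smooth LPS, relying on the O-antigen for dispersal and watching for signal loss from micelle binding.

This ligand, though, is a small sugar with no fatty chains. It dissolves freely and has no reason to form micelles, so I can take its concentration at face value. The existing series is suitable for a standard analysis.

I'll combine the proton and nitrogen changes as √(ΔδH² + (0.14ΔδN)²), pick out those beyond two standard deviations and colour them on the model. Next I'll fit all the responding residues to a single-site binding curve that allows for ligand depletion, and inspect the residuals. On Monday I'll present the patch as the region that binds this disaccharide, together with the fitted Kd and its uncertainty.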